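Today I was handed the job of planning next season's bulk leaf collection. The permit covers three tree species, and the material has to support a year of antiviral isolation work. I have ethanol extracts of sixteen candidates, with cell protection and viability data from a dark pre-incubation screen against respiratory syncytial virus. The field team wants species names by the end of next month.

The natural first move is to send the three highest scorers. But this virus is enveloped, and traces of pheophorbide A from degraded chlorophyll could explain those scores entirely, darkness notwithstanding. I could spend our permit on something most leaf extracts contain.

Before naming trees, I need each extract's pigment mass fraction, from HPLC at 650 nm against authentic compound. I also need three independent titrations of that compound with our virus, cells and lighting. Other groups' findings disagree, so this will show me whether the concern applies to us.

I will fit P(c) = c^h / (EC50^h + c^h), h being the slope, and insert dose times mass fraction for c. Measured fractional protection minus that prediction is the activity worth collecting for. Wherever the prediction saturates, I must retest more dilute extract.

Species qualify with over 80% protection at a non-toxic dose and a gap beyond both assay and prediction uncertainty. I will rank by that gap and confirm it survives ethyl acetate and water partitioning. Even then, I cannot promise novel chemistry.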